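An enzymologist screening amino-acid-activating enzymes would normally take a silent isotope-exchange assay to mean an inactive protein. But the label is incorporated only when the reaction reverses. An enzyme that works well can remain silent, probably because its reaction scarcely reverses at all.

A microbiologist may similarly take the absence of plaques, the clearings that a phage makes in a bacterial lawn, to mean that it cannot reproduce. Plaques also require sustained spread through the gel, which some reproducing phages never manage. More replicate plates won't help, because in both fields the assay demands something extra.

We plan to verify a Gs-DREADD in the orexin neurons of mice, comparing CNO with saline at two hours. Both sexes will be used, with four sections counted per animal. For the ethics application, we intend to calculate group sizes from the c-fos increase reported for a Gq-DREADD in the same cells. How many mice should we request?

The calculation assumes that a second kind of activity will produce the same indirect sign as the first. Gs signalling is the counterpart of the forward reaction or phage reproduction, and c-fos induction is the extra demand. If it goes unmet, the borrowed effect size will be far too large, and the experiment will seem to show a failed receptor.

There is reason to suspect this. In AgRP neurons, Gq induces c-fos without detectably raising phosphorylated CREB (pCREB), but Gs can raise pCREB and drive days of feeding with a c-fos difference near zero. The cause is unknown, and other cell types can differ. Request a pilot with both stains first. If pCREB responds, estimate its treatment difference, Δ, and its between-mouse standard deviation, σ. About 16(σ/Δ)² + 1 mice per group gives 80% power at a two-sided α of 0.05, so a difference twice the standard deviation calls for about five.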